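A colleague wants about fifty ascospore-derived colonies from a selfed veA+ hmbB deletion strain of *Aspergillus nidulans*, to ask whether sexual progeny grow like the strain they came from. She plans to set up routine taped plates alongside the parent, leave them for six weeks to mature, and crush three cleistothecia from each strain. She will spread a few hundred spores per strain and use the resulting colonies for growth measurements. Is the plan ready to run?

The growth measurements depend on obtaining live progeny, and this plan is unlikely to supply any from the mutant. On taped plates, and on unsealed plates of ordinary depth, hmbB deletion strains form only barren or small cleistothecia with few spores. The parent will fruit well and give no warning. The most important revision is to self on deep, unsealed agar, followed by an earlier harvest.

1. Fill each 9 cm dish with 40–45 mL of complete medium. Prepare several for the mutant and matching ones for its veA+ parent, inoculating so that the colonies keep free edges.
2. Keep the dishes dark at 37 °C. Leave the lids on, but do not tape them at any stage.
3. Look along the colony perimeter for the few normal-sized mutant cleistothecia. Collect and score them apart from the miniature ones. They can hold ten or more times as many spores as those from standard plates, depending on age.
4. Try harvesting between two and four weeks. The best date is not established, so sample more than once. Spore numbers rise with age in this strain, but viability falls, and she should expect no live spores by six weeks.
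5. Clean and crush the cleistothecia, count the ascospores, and plate thousands. Calculate viability as colonies divided by spores plated. Each cleistothecium will supply roughly ten live spores at best, so three will not provide fifty colonies. She should pool many more.
6. Record agar volume, closure, culture age and picking position with each batch of progeny.

Depth might help through partial oxygen restriction or through a larger supply of water and nutrients. That question is open, but she does not need its answer to proceed. She should replace the taped plates with deep, unsealed ones and schedule her first harvest for week two.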